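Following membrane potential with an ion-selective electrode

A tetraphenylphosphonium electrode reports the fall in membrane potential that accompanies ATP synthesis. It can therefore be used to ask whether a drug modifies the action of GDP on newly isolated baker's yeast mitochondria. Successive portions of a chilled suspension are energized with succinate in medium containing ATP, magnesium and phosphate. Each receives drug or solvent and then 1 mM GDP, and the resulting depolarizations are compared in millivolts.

The customary design randomizes all recordings and averages each group, but this leaves one group with a response that the other cannot match. Expect GDP to depolarize the first portion by a little over 20 mV and later portions by only about 4 mV. Three solvent recordings that include the first would average around 10 mV, making an inactive drug appear to block most of the effect.

Reserve the first recording for GDP without treatment, and list it apart. Start solvent recordings 15–30 minutes afterward, logging time since isolation. For each, subtract the potential after GDP from the potential before it, using magnitudes. When two successive values agree within the electrode's repeatability, begin a balanced sequence of drug and solvent, and take the means from that sequence alone. Close with solvent to show that the response has not shifted. Because only a few millivolts remain, choose the number of replicates from the scatter of the settled recordings.

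These sizes rest on one wild-type strain in one laboratory. Whether waiting alone produces the settled state is unknown, so demonstrate it in each preparation.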